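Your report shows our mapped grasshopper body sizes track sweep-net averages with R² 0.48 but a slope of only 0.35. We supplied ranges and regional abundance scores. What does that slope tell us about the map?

Assuming mapped size is on the vertical axis, the slope means the map understates differences between places. Where sweep-net averages differ by 10 mm, mapped values differ by only about 3.5 mm on average. The R² says the two share about half their variation, so the map is useful for broad patterns, but its values span only about half the spread seen in the field.

Do check the axes. If sweep-net size is on the vertical axis, the reading reverses and the map exaggerates differences, in which case I'd look first for overly strong abundance weights.

A flattened map is common with this method, and the likely reasons are these, in order:

- Ranges and regional scores smooth out local differences. Every species counts throughout its range, whereas a meadow holds only a subset. If sites within one cell or region differ widely, this is the cause, and filtering species by habitat and elevation should help.
- The scores understate dominance. A scale of 1 to 5 may represent hundredfold differences in numbers. Try converting classes to approximate abundances, such as 1, 3, 10, 30 and 100, and see whether the slope rises without R² falling.
- The nets measure something slightly different. Small catches give noisy averages, which lowers the slope, while nymphs and the escape of large, strong fliers can bias them. Refit using adults only and sites with at least 20 to 30 individuals.

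I'd do that refit first because it needs no new mapping, then try the rescaled scores. Run a version with all species weighted equally too, since rough scores can add more error than they remove if local abundance is unrelated to size. That could go either way for grasshoppers, so keep the scores only if they do better on held-out sites. Look at the plot against a 1:1 line as well, since the slope alone won't tell you whether the map runs too large or too small overall.

For identifying regions with larger or smaller grasshoppers, the map is reasonable as it stands. If you need sizes in millimetres, regress the sweep-net averages on mapped values, test that calibration on held-out sites and report its prediction intervals. Simply dividing by 0.35 would magnify the noise.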